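A step intended to abolish an activity may leave enough behind to mislead anyone who treats the result as zero.

For example, mouse tissue extracts are heated and given an inhibitor so that only an introduced reporter phosphatase should work. Kidney can retain strong native activity anyway, from an enzyme still unknown. The reporter then appears to be expressed where it may be absent.

Similarly, a standard mutation is supposed to stop a stress signal from binding one site on bacterial RNA polymerase. It leaves most contacts with the signal's guanine base intact, and possibly some binding. Its mild effect understates how much the site matters after DNA damage.

The first false zero raises a background, and the second hides a cause.

Exercise

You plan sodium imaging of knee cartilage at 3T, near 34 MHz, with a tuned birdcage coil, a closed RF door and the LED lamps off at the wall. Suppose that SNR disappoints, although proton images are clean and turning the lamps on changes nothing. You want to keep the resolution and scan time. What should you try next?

Solution

One possible source has been switched off but never disconnected, so both errors could occur together. Leftover lighting noise would lift the background, as the kidney enzyme does. The ineffective switch, like the mild mutation, would make the source seem irrelevant, and you might replace a good coil.

In deuterium work at 7T, dark lighting can add noise, probably because its drivers remain live. For sodium at 3T this is a suspicion to test, and clean images at the proton frequency don't settle it.

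Have facilities find the lighting circuit breaker, possibly in the technical room, and verify that safety systems are independent of it. With a phantom loaded, record sodium noise without transmitting, at fixed gain and bandwidth. Repeatedly compare lamps on and lamps off against breaker off. If nothing changes, investigate other powered equipment and the door seal. If isolation lowers the noise, keep the breaker off for every prescan and acquisition, after warning the participant and confirming that you can still monitor them.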